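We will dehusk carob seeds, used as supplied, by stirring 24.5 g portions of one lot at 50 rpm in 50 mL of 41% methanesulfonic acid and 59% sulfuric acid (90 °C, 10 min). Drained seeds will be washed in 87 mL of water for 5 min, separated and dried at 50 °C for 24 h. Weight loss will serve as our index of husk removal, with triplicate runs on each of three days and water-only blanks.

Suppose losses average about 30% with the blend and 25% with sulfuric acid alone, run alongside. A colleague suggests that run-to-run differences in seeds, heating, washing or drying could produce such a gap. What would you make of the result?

A 24.5 g portion holds roughly 120 to 150 carob seeds, and the gap between 25% and 30% loss is about 1.2 g. The question is whether ordinary variation could shift that much mass, consistently in favour of one treatment.

Individual seeds differ in coat thickness, but averaging over that many from one lot should leave portions differing by well under a percentage point. Starting moisture is shared by both treatments. Washing is standardized, and 24 hours at 50 °C leaves little room for an extra gram of surface water in one group. Heating is the likeliest source of scatter in a ten-minute reaction, but small slips in time or temperature would fall on both treatments, and running them alongside each other means that a warmer bath or a more humid day affects both.

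The replication also measures the very variation that your colleague has in mind. Even with a generous standard deviation of two percentage points between runs, nine runs per treatment would give a standard error on the difference of about one point. A five-point gap would stand well clear of that. Scatter would need to approach five points per run to make chance a comfortable explanation, which is implausible for such a simple, fixed procedure.

I would therefore read the result as the blend removing more husk than sulfuric acid alone under these conditions. The coat makes up roughly 30 to 35% of a carob seed, so a 30% loss is consistent with removal of most of it, while 25% suggests that more remains. Report both means with their standard deviations and the water blanks, and give the difference with a confidence interval, treating day as a block.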